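# A stable tree does not guarantee a stable age

## Same backbone, different crown ages
In at least one plant family, dated in treePL from concatenated genes and a single fossil outside the family, reanalysing the same reads with a revised pipeline gives nuclear and plastid crown ages about 60–75% older than earlier estimates. With incompletely recovered mitochondrial genes, requiring about 80% rather than 50% of genes per sample makes the crown about 30% younger. Within each genome, the backbone barely changes.

It is usual to run one pipeline and trust the age if the topology is stable and the bootstrap interval is narrow. That can hide shifts of about 15–20 million years, well outside the interval.

## What moves the age
The sample filter causes the mitochondrial shift, though it changes both missing data and which taxa remain. Not every step matters: tightening it from about 15% to 50% barely moves the age.

Changed sequence processing, chiefly codon-aware alignment, is a possible but unproven explanation for the older nuclear and plastid ages. Differences in dating setup, such as the genes used, smoothing or calibration bounds, could also explain them.

Similar shifts in other clades or dating methods, and filter effects on nuclear or plastid ages, are unproven, so check before assuming stability there.

## Date under several filters
By default, date each genome separately, since their backbones can conflict and mitochondrial ages can be far older than the others. Where gene recovery is incomplete, a workable recipe is to require roughly 15%, 50% and 80% of genes per sample (5, 15 and 25 of 32) and report each age with its interval. The strictest filter can discard over half the species, and none is known to be more accurate.

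## Check alignment and dating settings
Align a modest gene set with and without a codon-aware method, including the taxa defining the crown and calibrated nodes. Estimate branch lengths on one fixed topology and date both with identical settings. If the ages differ by more than the bootstrap interval you plan to report, inspect the alignments and first try re-dating the full data under both. If they agree, keep one alignment. Either way, re-date one tree across plausible smoothing values and calibration bounds.

Report the spread for whichever choices move the age. If none does, report the age as stable to those choices.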